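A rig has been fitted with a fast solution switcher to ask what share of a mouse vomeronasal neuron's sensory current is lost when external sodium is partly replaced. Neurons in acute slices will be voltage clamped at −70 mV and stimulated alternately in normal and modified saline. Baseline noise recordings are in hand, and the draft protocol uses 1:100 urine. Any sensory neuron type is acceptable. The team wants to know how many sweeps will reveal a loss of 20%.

The telling detail is the urine, which at this dilution and voltage evokes only about 2–4 pA. Its effect on the sweep count follows from how a peak is measured.

1. Each measured peak is a true response of mean size A, varying between trials by a fraction c, plus recording error with standard deviation σ. If these are independent, the coefficient of variation is CV = √(c² + (σ/A)²).

2. The fractional loss is b = 1 − I(modified)/I(normal). Use each cell's own control, because amplitudes differ widely between cells.

3. Averaging n sweeps gives each mean a relative error of CV/√n. The two errors add in quadrature, so for a small loss the standard error is about CV × √(2/n).

4. Resolving 20% needs this below about 0.07, which requires n > 2 × (CV/0.07)².

5. Suppose, for illustration, that c is 0.1 and σ is 1 pA. With A at 3 pA, CV is about 0.35, demanding roughly 50 sweeps per solution, each followed by recovery. With A at 500 pA, CV is about 0.1, and five suffice.

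6. Raising A therefore matters most. Replace urine with 10 nM 17β-estradiol 3,17-disulfate (E1050), diluted that day with vehicle matched throughout, and plan around 500 pA. The loss sought grows from about 0.6 pA to 100 pA.

7. Pay for this by screening apical neurons, of which roughly a tenth, or far fewer, will respond. Urine's higher hit rate does nothing for precision within a cell.

8. In each responder, repeat focal 5 s pulses to establish recovery time, rundown and the actual CV. Set n from step 4, measure b, and confirm recovery in normal saline.

The large amplitude comes from limited work in InsP3 receptor mutant mice, so check it with your own animals and pipette solution. This stimulus will not serve for basal V2R neurons.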